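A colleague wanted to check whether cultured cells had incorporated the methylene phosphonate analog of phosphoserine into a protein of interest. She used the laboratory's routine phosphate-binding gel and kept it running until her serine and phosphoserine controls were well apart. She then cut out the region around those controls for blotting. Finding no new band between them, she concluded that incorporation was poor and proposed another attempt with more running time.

This blot cannot support that conclusion, and the repeat should be shorter. Looking between the controls follows naturally from the phosphonate's higher second pKa. On Phos-tag gels, however, analog-bearing protein can be held far above both. Waiting for the controls to part may have dispersed its band, and trimming may have discarded it.

She should add an analog standard of the same protein, made in E. coli, and compare fed and unfed cells. That standard matters because no general size of shift is established. An 8% gel at 25 mA for roughly 100–120 minutes is a reasonable first attempt. The endpoint is the earliest time at which the analog band is tight and clearly separated, even though the original controls still overlap.

She should then transfer all of the resolving gel and find the high band that aligns with the new standard and depends on feeding. Its intensity divided by the sum of the upper and lower intensities estimates incorporation. The bands should collapse together on plain SDS-PAGE, and tandem mass spectrometry should verify the residue.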